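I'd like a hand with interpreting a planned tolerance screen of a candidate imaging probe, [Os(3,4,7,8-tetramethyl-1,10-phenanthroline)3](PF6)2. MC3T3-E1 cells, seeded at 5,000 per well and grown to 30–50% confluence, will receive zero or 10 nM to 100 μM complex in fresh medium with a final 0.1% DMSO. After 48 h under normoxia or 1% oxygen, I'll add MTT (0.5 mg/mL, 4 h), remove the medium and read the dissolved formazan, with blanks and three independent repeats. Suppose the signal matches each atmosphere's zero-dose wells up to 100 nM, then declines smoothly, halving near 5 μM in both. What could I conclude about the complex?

MTT reports the total reducing activity in a well, which combines cell number with metabolism per cell. Subconfluent cells can divide once or twice in 48 h, so growth arrest alone could halve the signal. A lipophilic cation such as this complex could also disturb mitochondria and lower dye reduction without killing. Either would still be an unwanted effect for an imaging probe.

The DMSO could affect growth, but 0.1% is normally well tolerated. Provided the zero-dose wells also contain it, its effect is included in each atmosphere's baseline. If the complex were inert, constant solvent would give a flat curve, so it cannot explain the decline.

Osmium polypyridyl complexes also absorb where formazan is read. However, with a rough extinction coefficient of several thousand per molar per centimetre, 5 μM would contribute only about 0.01 absorbance units even before the medium was removed. Retained complex would add signal, slightly masking toxicity at the highest doses. It could not create the fall and is unlikely to shift the midpoint appreciably.

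The result would therefore support a real, dose-dependent loss of metabolic activity in MC3T3-E1 cultures, with a 48 h MTT IC50 near 5 μM and no evident change in sensitivity at 1% oxygen. Concentrations up to 100 nM would be tolerated by this measure, whereas prolonged low-micromolar exposure would not be benign. Cell counts with a live/dead stain would be needed to describe the decline as killing. Its usefulness as a probe would then depend on whether it is bright enough at about 100 nM, or tolerated at higher concentrations for shorter periods, under the actual imaging illumination.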